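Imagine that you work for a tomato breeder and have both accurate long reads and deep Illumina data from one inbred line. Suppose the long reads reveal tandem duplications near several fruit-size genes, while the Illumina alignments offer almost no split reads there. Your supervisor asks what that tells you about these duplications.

So far, it gives you no cause. A split read needs a junction that looks different, and it needs that junction to be read properly. In humans, unsupported duplications usually pass the first requirement and fail the second. Whether tomato behaves likewise is something you must test.

Reconstruct the allele accurately from your long reads. Slide a read-sized window over its junction, and ask how often adding the duplication to the reference improves the alignment. Next, count actual Illumina reads that span it without error. Set both numbers beside those from well-supported duplications, and then answer your supervisor.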